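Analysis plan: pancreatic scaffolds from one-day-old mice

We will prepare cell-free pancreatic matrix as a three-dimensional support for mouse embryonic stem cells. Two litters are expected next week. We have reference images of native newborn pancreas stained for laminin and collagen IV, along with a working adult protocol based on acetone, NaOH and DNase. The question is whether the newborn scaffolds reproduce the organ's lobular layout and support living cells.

The main design decision is to crosslink each organ while its cells are intact. Shortening the adult protocol is insufficient, because even brief, dilute NaOH leaves newborn matrix compacted, with broken basement membranes. It is probably too weak to stand alone. We will use the carbodiimide EDC, which links carboxyl groups to amines and is thought to remain outside intact cells. Aldehydes would also fix the cell contents.

Each litter will supply native controls, EDC scaffolds and scaffolds made without step 1. We will agitate throughout and rinse thoroughly in ultrapure water after steps 1 through 4.

1. Immediately after dissection, incubate for 5 minutes at room temperature in fresh 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7. Exclude Tris and EDTA, which compete in the reaction.
2. Extract in acetone for 2 hours, replacing it after the first hour.
3. Treat with 10 mM NaOH just until fully transparent, roughly 20 minutes.
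4. Digest with about 500 U of DNase I for 2 hours at 37°C.
5. Wash for three days in PBS with penicillin and streptomycin, then equilibrate in medium for 4 hours.

The primary outcome is architecture, defined as open acinar and ductal spaces bounded by continuous laminin and collagen IV in sections and whole mounts. Positive staining alone will not count, since collapsed scaffolds also retain these proteins. Nuclei, cytoplasm and E-cadherin must be absent. If E-cadherin persists only with EDC, we will reduce the crosslinking.

We will assess viability six days after seeding, expecting cells mainly on the surface and in large spaces between lobules.

Support for structural preservation is qualitative, so our conclusions will depend on the littermate controls. We expect to lose most sulfated glycosaminoglycans, and we will make no claims about stiffness or differentiation, which remain untested.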